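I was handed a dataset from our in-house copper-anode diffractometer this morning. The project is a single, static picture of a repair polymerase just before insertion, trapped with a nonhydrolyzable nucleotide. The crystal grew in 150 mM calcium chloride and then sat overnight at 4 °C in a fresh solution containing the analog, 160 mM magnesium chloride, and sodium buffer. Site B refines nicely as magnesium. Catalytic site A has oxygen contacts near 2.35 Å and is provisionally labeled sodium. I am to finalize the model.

Those distances suit calcium as well as sodium, and this crystal grew in calcium. It could still make up around three quarters of site A. Site B doesn't reassure me, since its magnesium may have arrived with fresh analog while A stayed put.

I'll therefore replace the sodium with alternatives of 0.7 calcium and 0.3 magnesium. I'll cap their sum at one, hold their B-factors near the ligand values, refine B independently, and restart from the reversed ratio to see whether the answers agree.

What would separate this from sodium? The mixture has about six more electrons, so the existing model should show positive difference density or a suspiciously low B-factor. I can also fit calcium alone and convert its occupancy p to a fraction with (18p − 10)/8, assuming the site is full.

Copper radiation helps, because calcium's anomalous signal there far exceeds sodium's. I'll keep Friedel mates separate and use sulfur and phosphorus peaks as controls.

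Evidence for such retention is narrow. If I find no excess scattering, sodium can stay.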